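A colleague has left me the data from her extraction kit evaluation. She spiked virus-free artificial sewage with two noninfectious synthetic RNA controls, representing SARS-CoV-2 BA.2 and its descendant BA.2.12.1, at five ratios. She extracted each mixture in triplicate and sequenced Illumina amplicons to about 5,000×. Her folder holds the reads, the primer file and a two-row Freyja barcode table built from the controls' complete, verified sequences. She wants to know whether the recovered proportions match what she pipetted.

My first question is whether two barcodes can describe what is in these tubes. With community wastewater and lineages this close, I would doubt it. People shed many genomes that have diverged from their lineage's root, some sharing a neighbor's mutations, and the fit compensates by crediting the wrong lineage. Neither depth nor bootstrapping exposes that. There I would select haplotypes from the full tree with WEPP and total them afterward.

Here the matrix contributes no virus, only two sequences went in, and the table was built from those very sequences. Each barcode already is the true haplotype. There is no reference mismatch for a tree search to repair, so I'll run Freyja as usual.

First I'll align the reads, trim primers and filter low-quality bases. Next I'll get frequencies and depths with `freyja variants`, checking coverage wherever the controls differ. Synthetic controls often come in fragments, so I may see gaps where an amplicon crosses a junction.

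Then I'll run `freyja demix` against her table. The answer is easy to check by hand, since an allele carried only by the BA.2.12.1 control should have a frequency close to that control's share. If one site disagrees with the others, I'll inspect its amplicon.

After that, I'll bootstrap with the same table to gauge read-sampling noise. I'll also calculate the spread among triplicates, because that includes the extraction and amplification variation that resampling reads leaves out.

Finally, I'll plot recovered against pipetted proportions with a line of equality, and send her the mean difference and spread at each ratio. If there is a consistent offset, the places to look are stock concentrations, pipetting, recovery and amplification.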